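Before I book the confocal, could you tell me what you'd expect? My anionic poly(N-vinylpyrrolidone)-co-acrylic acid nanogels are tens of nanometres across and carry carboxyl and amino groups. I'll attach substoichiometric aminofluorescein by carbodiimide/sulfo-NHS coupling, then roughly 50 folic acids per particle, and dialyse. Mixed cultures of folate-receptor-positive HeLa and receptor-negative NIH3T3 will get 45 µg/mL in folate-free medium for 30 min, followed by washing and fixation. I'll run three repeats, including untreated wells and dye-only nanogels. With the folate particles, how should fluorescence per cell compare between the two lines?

The particles are anionic and made largely of hydrophilic PVP, so nonspecific sticking should be low on both lines. Folate binds its receptor with roughly nanomolar affinity, and your medium has no free folate to compete. Thirty minutes is enough for binding and some endocytosis.

I do wonder whether enough folate will be accessible, since some may be buried in the gel or coupled in an unfavourable orientation. With about 50 on a small, flexible particle, though, only a few need to be exposed, so that shouldn't change the outcome.

NIH3T3 will take in a little by pinocytosis, but they lack the receptor route, and sharing a well means both lines get identical exposure and washing. Your untreated wells will give each line's autofluorescence, and the dye-only particles, which should be dim in both, will show any difference in baseline uptake.

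I'd expect clearly higher fluorescence per cell in HeLa, at the membrane and in intracellular puncta, with neighbouring NIH3T3 close to the dye-only level.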